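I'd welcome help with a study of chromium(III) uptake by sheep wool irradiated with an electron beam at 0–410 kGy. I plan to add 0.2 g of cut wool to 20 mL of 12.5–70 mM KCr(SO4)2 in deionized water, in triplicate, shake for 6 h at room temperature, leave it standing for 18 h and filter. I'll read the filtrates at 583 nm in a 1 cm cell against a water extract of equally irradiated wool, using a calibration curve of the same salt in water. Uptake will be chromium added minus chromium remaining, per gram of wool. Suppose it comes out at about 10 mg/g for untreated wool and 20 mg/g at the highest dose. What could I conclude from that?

Your uptakes correspond to concentration drops of only 1.9 and 3.8 mM, or about 3% and 5% of the strongest bath, so small changes in absorptivity matter.

Such changes are likely here. Chrome alum solutions are near pH 3, and wool binds acid, roughly a few millimoles per litre at your loading. Over 24 hours, this drives formation of hydrolysed, bridged chromium species, which absorb more strongly near 583 nm. If a few millimolar chromium absorbs roughly a third more, about 1 mM of depletion is hidden, equivalent to 5 mg/g. Irradiation creates acidic groups in wool, so this error may shrink with dose and exaggerate the improvement. Neither your chromium-free blank nor your standards in water correct for it.

Record the final pH and measure total chromium in the starting solutions and filtrates by atomic absorption or ICP, or preferably in digests of the rinsed wool. For now, the result would suggest that irradiation increases uptake, but would establish neither the two amounts nor a doubling.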